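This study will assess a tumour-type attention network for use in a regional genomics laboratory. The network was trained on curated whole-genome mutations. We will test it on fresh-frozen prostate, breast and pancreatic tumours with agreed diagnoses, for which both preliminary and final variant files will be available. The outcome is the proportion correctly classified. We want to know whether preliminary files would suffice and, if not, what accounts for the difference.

The primary analysis will use final, fully filtered calls. We will also score preliminary, unfiltered calls from the same tumours with the weights frozen.

A shortfall will not automatically be attributed to diffuse noise. A lone sequencing artefact can produce about four-fifths of it, and a two-way comparison would hide that. We will rank substitution classes, with their contexts, by inflation over the training data. A third input will omit the failed calls of the leading class and retain everything else.

Recovery will be calculated as (third-input accuracy − preliminary accuracy) / (final accuracy − preliminary accuracy).

If recovery accounts for most of the shortfall, the laboratory will always exclude those calls. This result will identify a dominant class without explaining why it is harmful. Otherwise we will test further classes, relying on broad filtering if none helps. Poor accuracy on final files will prompt review of surviving artefacts, mutation burden and cohort differences.

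Because complete filtering can add about five percentage points beyond the single removal, reported predictions will come from final files.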